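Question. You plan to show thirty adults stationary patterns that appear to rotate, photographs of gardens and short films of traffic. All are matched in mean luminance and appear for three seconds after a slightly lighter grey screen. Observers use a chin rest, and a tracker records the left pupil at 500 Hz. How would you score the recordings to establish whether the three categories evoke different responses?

Model answer. Each trial triggers a response that unfolds over time, and any score must select some part of it. If a system recovers while observation continues, a late score understates the initial effect and may even give it the wrong sign. Zebrafish regrowing sensory cells after a day of drug damage offer a comparison: a division label supplied afterwards can show nothing extra, probably because the precursors have already copied their DNA.

Here the equivalent of adding the label late is the custom of discarding the first second or two as light reflex. Pupil responses to matched categories can separate from about 350 ms, with illusions producing a constriction that starts recovering near one second. A late average could make that look like simple dilation.

I would therefore use mean baseline-corrected diameter over all three seconds for every category. I would also fit a line from 400 to 650 ms and compare slopes within observers, since a negative slope exposes a dip that a mean can hide. The dip may be partly perceptual, but before claiming so I would add patterns of similar colour, shape, contrast and spatial frequency that do not seem to move, and check that they produce less constriction.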